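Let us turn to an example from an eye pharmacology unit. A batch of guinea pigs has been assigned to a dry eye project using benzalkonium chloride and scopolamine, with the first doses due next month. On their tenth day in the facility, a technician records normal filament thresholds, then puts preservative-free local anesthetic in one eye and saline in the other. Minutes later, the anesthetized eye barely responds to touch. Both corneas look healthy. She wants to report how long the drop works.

Can she attribute that numbness to the drop? She can, and the dosing dates tell you why.

You would have reason to hesitate if these animals were ten days into continuous 0.2% benzalkonium chloride and scopolamine. At that stage the cornea is injured and can be almost unresponsive without any anesthetic. By about three weeks it becomes overly sensitive, even with induction still running. That is why a pain baseline in that model waits until about day 21.

But her animals have not received either agent. Their ten days were spent settling in, their corneas are intact, and they responded normally just before the drop. There is no induction injury to explain the change.

So she proceeds in the standard way. Every five minutes she starts the filament at 60 mm and shortens it by 5 mm at a time until the animal blinks on two touches out of three. She checks the saline eye alongside it, and reports the time until the treated eye regains its starting threshold as the duration of action.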